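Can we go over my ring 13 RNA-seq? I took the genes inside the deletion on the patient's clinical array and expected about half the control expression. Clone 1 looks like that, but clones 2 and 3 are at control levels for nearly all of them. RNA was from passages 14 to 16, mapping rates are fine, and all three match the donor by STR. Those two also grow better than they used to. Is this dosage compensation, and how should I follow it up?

Probably not. My best bet is that clones 2 and 3 lost the ring and duplicated the normal 13. This restores two copies of the deleted genes, and the corrected cells can outgrow the rest. Compensation would be unlikely to restore nearly every gene, and an overall STR match doesn't exclude ring loss.

Start with the data you have. Look at expressed SNPs on 13, outside the deletion, that are heterozygous in the donor or clone 1. If they are all monoallelic in clones 2 and 3, that strongly suggests uniparental isodisomy. Check D13S317 in the STR reports too, as it may have lost an allele if the donor is heterozygous and the DNA was recent.

Then run a SNP array and karyotype on all three, close to the sequenced passages, ideally with DNA from the same harvests as the RNA. In clones 2 and 3, expect two copies, homozygosity along 13 and no ring. FISH on about 200 nuclei, with probes inside and outside the deletion, will reveal mixed populations. Only if the ring and deletion persist would I pursue compensation, after checking RNA sample identity from the reads.

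For now, analyze those two separately from clone 1. Assign gene dosage from each clone's own array, since even a ring seen in every metaphase may have lost far more than the clinical deletion. To recover ring cells, thaw the earliest vials, subclone if mosaic, and recheck copy number before each experiment, including in clone 1. Keep the corrected clones, as they could be useful isogenic controls, bearing in mind that isodisomy can unmask recessive variants.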